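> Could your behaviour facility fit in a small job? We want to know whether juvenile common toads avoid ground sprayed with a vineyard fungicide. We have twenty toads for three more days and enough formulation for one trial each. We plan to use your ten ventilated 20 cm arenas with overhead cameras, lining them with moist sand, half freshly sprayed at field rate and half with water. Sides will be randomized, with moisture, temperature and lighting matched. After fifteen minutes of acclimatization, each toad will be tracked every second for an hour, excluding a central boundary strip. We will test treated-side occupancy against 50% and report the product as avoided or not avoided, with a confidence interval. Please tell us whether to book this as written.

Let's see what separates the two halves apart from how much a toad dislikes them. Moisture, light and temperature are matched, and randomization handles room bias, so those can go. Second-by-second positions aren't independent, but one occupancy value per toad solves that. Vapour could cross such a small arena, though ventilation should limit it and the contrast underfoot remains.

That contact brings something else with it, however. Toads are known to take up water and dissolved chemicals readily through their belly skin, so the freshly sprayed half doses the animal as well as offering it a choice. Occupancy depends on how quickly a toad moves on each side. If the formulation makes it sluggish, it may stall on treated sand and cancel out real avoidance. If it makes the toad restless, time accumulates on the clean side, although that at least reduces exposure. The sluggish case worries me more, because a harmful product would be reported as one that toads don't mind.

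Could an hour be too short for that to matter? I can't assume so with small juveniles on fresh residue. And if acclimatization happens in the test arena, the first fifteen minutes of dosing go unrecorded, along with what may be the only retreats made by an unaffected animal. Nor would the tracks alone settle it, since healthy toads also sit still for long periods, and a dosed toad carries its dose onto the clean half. But if healthy toads sit still for long periods, can an hour reveal a preference even with a product that leaves movement intact? A recently handled animal might change places once or never, particularly if we film outside its active period. Reluctance to rest on sprayed sand would show only after it had moved and settled repeatedly, and irritation may itself take time to build. We could get roughly 50% from toads that would go on to spend most of the day on clean ground. Neither tracking every second nor a confidence interval tells us anything about those later hours.

That makes duration the better use of the three days. Two rounds of 24 hours cover a full day and night for all twenty toads with the same amount of spray. Matching water-only runs won't also fit, so subtle sluggishness will remain unresolved, but a whole night without movement would be much more telling than one quiet hour.

So book two 24-hour rounds, filmed from release and under infrared after dark, scoring every few minutes if effort matters. Test full-day occupancy against 50%, with one value per toad. Keep the two halves equally damp, and check the hourly record to confirm that animals sampled both sides and kept relocating. If they didn't, report avoidance as undetermined.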